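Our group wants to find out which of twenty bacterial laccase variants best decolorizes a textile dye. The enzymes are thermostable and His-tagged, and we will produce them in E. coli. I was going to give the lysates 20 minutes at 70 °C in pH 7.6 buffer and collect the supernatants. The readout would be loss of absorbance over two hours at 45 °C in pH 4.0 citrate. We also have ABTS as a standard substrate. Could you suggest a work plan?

Most people would run the heated supernatants on a gel, see good bands, and fill the assay plate. Those bands only show what is dissolved at pH 7.6. If material comes out of solution in citrate, you could lose enzyme and also scatter light in your absorbance readings.

A heat-enriched preparation of an archaeal reductase can largely precipitate when acidified. The evidence is slight, and heating may not be the cause. Your laccases may be fine, so keep your convenient preparation for now and give an afternoon to testing it.

1. Heat and clarify a small lysate of the parent enzyme exactly as planned, and split it.
2. Bring one portion into the citrate buffer at the enzyme concentration you intend to use. Confirm that the mixture really reaches pH 4.0, since the whole test depends on matching the assay.
3. Dilute the second portion by the same factor in the pH 7.6 buffer.
4. Leave both for two hours at 45 °C, and then centrifuge them.
5. Resuspend each pellet to its original volume, and run both pellets and both supernatants on SDS-PAGE. Look for the laccase band, because a pellet could be just E. coli material.
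6. Assay the pH 4.0 supernatant with ABTS.

If the laccase is in that supernatant and active, keep the heat step. Spin out any host precipitate after acidifying, before you add the dye.

If the laccase pellets at pH 4.0 alone, try purifying unheated lysate on cobalt resin. That works for the reductase, but is only the first thing to try for yours. Since laccases need copper, I would elute with imidazole instead of EDTA, then desalt so that the imidazole doesn't resist acidification. Repeat the test, and switch if this preparation stays soluble.

If the purified enzyme also pellets, or your pH 7.6 control does, adjust the pH, salt or enzyme concentration. Start the twenty variants once you have conditions that keep the parent dissolved and active.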